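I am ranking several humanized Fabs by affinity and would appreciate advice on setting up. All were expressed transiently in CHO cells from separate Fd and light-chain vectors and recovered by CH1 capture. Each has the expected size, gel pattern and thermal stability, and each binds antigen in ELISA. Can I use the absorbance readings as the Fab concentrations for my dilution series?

Verify chain pairing first. Certain heavy chains evade the chaperone BiP and are secreted alongside Fab as disulfide-linked Fd homodimers. These resemble Fab in capture, size, gels and melting, while the real Fab in a mixture supplies the ELISA signal. Absorbance counts both, so a good candidate could look artificially weak.

1. Run every candidate by intact LC-MS without reduction, because the tendency varies with sequence. Match peaks to Fd–light, Fd–Fd and light–light masses, corrected for modifications and for 2 Da lost per disulfide. Give this priority.
2. For suspect candidates, transfect Fd by itself to confirm susceptibility and obtain a standard.
3. Where Fab and Fd dimer are the only species, measure the calibrated molar ratio R of reduced Fd to light chain. The fraction to discount is (R−1)/(R+1).
4. Remake affected samples with more light-chain vector, starting at 5:1, and repeat the mass and binding checks.

Until then, record each sample as Fab, Fd homodimer or a mixture, and treat any ranking as provisional.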